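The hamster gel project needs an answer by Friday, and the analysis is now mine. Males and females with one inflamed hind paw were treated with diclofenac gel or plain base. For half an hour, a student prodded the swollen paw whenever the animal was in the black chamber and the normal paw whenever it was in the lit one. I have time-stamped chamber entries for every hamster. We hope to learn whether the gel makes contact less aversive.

Learned avoidance is a change over time, and a session total can conceal whether it happened. A hamster going from 20% to 40% time in light averages the same as one sitting at 30% throughout. Only the first shows anything that a gel could reduce, so comparable male and female totals would not justify merging them.

I will therefore cut the records into six five-minute blocks and subtract each animal's opening percentage from its closing one. My first plots will show base-treated males and base-treated females separately. Each group must favor the black chamber overall and drift toward the light. I will judge that from the average change, its confidence interval and how many individuals go up.

Should one sex stay flat, my report will show its curves and say that the gel's effect is inconclusive for it. Calling the gel sex-specific would be unsupported. In any sex that passes, I will estimate the diclofenac-minus-base difference in change, with an interval, pooling only if both pass and agree. I do not know whether hamsters differ by sex on this task, so these controls must tell me.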